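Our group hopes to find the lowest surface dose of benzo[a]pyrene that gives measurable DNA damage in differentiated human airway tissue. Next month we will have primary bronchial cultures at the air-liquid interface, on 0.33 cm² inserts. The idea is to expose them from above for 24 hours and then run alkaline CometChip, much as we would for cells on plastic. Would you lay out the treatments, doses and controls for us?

The most important change is to use a quarter of the usual repair inhibitor concentrations. The 1 mM hydroxyurea (HU) and 10 µM cytarabine (AraC) used on plastic raise DNA damage in vehicle controls of cultures like yours, for reasons that remain unsettled. A raised baseline works against finding a small response.

1. Prepare basal medium with **0.25 mM HU and 2.5 µM AraC**, and leave it under both treated and vehicle inserts for the whole exposure. This is enough to trap adduct excision as measurable breaks, and it adds no cytotoxicity itself.

2. Make benzo[a]pyrene at 3.0, 7.5 and 15 µg/mL in buffered saline, holding DMSO at 0.5% in these and in the vehicle.

3. Pipette 25 µL onto each replicate insert, giving approximately 0.23, 0.57 and 1.14 µg/cm². Add intermediate doses if you want a finer estimate.

4. Include a vehicle group without inhibitors to show the underlying baseline, normally 10–20% tail DNA. Don't run the dose series that way, because even the top dose would look negative.

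5. After 24 hours, assess cytotoxicity, dissociate the cells and load the chip. Carry out lysis, alkaline unwinding, electrophoresis and scoring as you normally do.

6. Compare each dose with inhibitor-containing vehicle inserts from the same run. These should be close to 20% tail DNA, though they occasionally run higher.

7. Read the curve alongside viability. Expect no clear effect at 0.23 µg/cm², an increase from around 0.57 µg/cm², and damage accompanied by cytotoxicity at 1.14 µg/cm².

Your donor and medium could shift these values, so first use a few spare inserts for a short titration around the step 1 concentrations, including none, with vehicle and 0.57 µg/cm². Look for a clear response, no toxicity from the inhibitors and controls no higher than 20–30%. With that confirmed, run the full series on 0.25 mM HU and 2.5 µM AraC.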